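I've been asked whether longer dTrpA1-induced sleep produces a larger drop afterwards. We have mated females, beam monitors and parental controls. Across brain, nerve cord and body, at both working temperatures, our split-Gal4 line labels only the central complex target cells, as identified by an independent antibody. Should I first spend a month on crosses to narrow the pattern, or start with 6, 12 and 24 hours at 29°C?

I'm attributing two successive effects to cells picked by one tool. That goes wrong when the tool also reaches a population nobody surveyed, which then supplies part of the result. In a fly "brain" driver, the brain can induce sleep while the later drop probably comes from the ventral nerve cord, which is why one normally tests each phase with tsh-Gal80.

But that requires extra labelled cells. Here the whole animal is accounted for, and everything labelled is the target. Further crosses would have nothing to remove.

I'll start the series, with a 22°C baseline and a full recovery day. For each duration, I'll subtract the controls' change from the experimental flies' change, and see whether the drop grows with the sleep gained.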